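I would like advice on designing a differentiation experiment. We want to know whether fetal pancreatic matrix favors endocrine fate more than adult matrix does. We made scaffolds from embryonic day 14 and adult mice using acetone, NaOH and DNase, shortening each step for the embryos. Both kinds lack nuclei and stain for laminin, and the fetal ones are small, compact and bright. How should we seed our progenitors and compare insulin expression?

Those compact fetal scaffolds have probably collapsed. Immature matrix can do so even after brief alkali treatment, and it still stains for laminin. Your comparison would confuse matrix age with lost architecture.

Remake them from fresh glands, stabilizing the matrix before any cells are disrupted. Shake the tissue in freshly made 5 mM EDC hydrochloride, a carbodiimide crosslinker, in 0.1 M MES, pH 4.7, for 5 minutes at room temperature. Follow with 30 minutes of acetone, roughly 8 minutes of 10 mM NaOH, and 30 minutes of DNase I (about 500 U, 37°C), rinsing in water after each step. Wash for three days in PBS with antibiotics, then soak in medium for 4 hours. Include EDC-treated adult scaffolds so that chemistry does not confound age.

Before seeding, verify open lobules, continuous basement membranes and loss of E-cadherin against native tissue. Such scaffolds can support living stem cells, but expect cells placed on top to remain mostly outside. Score insulin separately in surface and interior cells. Effects on differentiation and stiffness are untested, so begin with a pilot.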